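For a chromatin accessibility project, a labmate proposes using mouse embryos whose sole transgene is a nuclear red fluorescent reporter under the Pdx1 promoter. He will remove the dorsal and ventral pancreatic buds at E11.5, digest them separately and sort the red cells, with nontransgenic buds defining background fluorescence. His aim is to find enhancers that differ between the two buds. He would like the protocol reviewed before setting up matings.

The protocol is sound. Had the cargo been FGF10, lung would need attention, since the 4.5 kb Pdx1 promoter drives that growth factor there too, causing overgrowth that can be confined to one lobe. A nuclear fluorescent label sends no signal to other tissues, however, and he uses it only to pick cells out of buds he has already removed. Whatever might glow in the lung is discarded with the carcass and has no bearing on pancreatic chromatin. He should set up the matings and sort as written.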